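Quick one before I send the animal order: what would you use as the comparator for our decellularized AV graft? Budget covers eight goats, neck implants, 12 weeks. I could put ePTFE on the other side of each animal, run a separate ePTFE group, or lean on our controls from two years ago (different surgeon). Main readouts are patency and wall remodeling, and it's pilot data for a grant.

I'd run a separate, concurrent ePTFE group, with one graft per goat and the same surgeon throughout. Randomize four to each, balancing sides, or five decellularized and three ePTFE if remodeling is the main story for the grant.

Pairing is statistically attractive, but two carotid-to-jugular shunts roughly double the extra cardiac load and arterialize both external jugulars, which provide most of a goat's head drainage. Even with ePTFE, the outflows can stenose within about a month, risking brain edema and losing both grafts with the animal. This may not hold everywhere, so check with your vet. I'd only consider pairing with agreed neurological endpoints and a small first cohort, scanning both jugulars weekly. Keep the historical controls as background, since patency depends too much on the surgeon.

Match diameter (usually 6 mm), length, configuration and antiplatelet regimen. Check the thrill daily, and scan after surgery and at weeks 1, 2, 4, 8 and 12, always including the venous anastomosis and outflow jugular, which can still narrow. At explant, pressure-fix and sample both anastomoses and the midgraft. The untouched side gives you normal reference vessels for free.

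Eight animals won't establish a patency difference, so present this as feasibility data, showing individual animals, including early losses, and continuous measures such as flow and intimal thickness. Order goats of the same sex and similar weight, and ask whether the supplier can hold a replacement for an early technical loss.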